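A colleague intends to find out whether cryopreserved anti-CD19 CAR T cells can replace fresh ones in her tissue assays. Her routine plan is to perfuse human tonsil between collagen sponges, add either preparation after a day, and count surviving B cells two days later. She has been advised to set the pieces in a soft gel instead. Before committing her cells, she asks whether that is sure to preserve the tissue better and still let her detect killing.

As written, her plan will cost the tonsil immune cells and viability regardless of treatment, eroding the B cell population on which her decision depends.

Yes, 0.5% agarose retains tonsil cells and keeps them alive better than sponges do. And yes, anti-CD19 CAR T cells enter the embedded tissue and measurably reduce B cells within her two-day window. The dosing recipe works, although it has not been compared with alternatives and the gel could dampen entry or change how the cells behave.

She should enclose four 3 mm cubes per chamber in 300 µL of agarose at 40 °C. Once it has set, she should supply 10 mL of medium with IL-2 and IL-7, cycling 3 mL back and forth at 1 mL/min with five-second pauses. One million CFSE-labeled cells go into each chamber at 24 hours, and harvest follows at 72 hours.

They will form a few percent of tissue cells at most. Sections will confirm entry, while matched tissue given fresh or thawed untransduced T cells provides the reference for killing. She should take the advice and leave the gel on throughout.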